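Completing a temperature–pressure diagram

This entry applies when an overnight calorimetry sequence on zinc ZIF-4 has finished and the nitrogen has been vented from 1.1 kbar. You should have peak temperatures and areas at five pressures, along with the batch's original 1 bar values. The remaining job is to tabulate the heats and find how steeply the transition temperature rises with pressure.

1. Give the recovered powder a new sample number. Even far below published collapse limits, hours in nitrogen can leave it largely inactive, partly through conversion to a dense polymorph.
2. Replace the original 1 bar values with a wide rescan, since the peak may now sit tens of kelvin higher.
3. Run quantitative diffraction on both sides of that peak. Subtract the dense and nonswitching shares of total mass from one, and divide heats by the remainder, because only that share contributes. Tabulate uncorrected heats too.
4. Fit the slope through pressurized points only, as venting probably releases some trapped gas.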